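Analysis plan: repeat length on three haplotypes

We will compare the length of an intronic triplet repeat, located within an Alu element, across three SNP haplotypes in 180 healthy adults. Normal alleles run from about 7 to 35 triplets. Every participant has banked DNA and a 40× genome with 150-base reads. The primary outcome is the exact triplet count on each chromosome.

The genomes will supply SNP haplotypes only. Although these alleles fit within a read, few reads span the longer ones, and standard callers can miscall most of their carriers. We will therefore amplify the repeat from unique flanks in every participant and collect about 3,000 nanopore reads through it per person. Clean homozygous calls earn no exemption, because a missed allele looks the same. Depth does not remove basecalling bias, so we will use one model throughout and check a subset by capillary fragment analysis before describing counts as exact.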